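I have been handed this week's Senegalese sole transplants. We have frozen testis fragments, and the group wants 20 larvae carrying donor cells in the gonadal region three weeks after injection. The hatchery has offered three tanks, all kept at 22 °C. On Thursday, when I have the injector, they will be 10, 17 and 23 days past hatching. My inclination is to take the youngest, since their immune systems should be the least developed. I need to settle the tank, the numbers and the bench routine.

Germ cell incorporation in sole depends on the recipient's stage at injection, and it is best as metamorphosis begins. Roughly a quarter of those larvae take up cells, while earlier or later ones do less than half as well. Choosing the youngest would therefore hurt me if they were still fully pelagic, at around six days old.

But my youngest will be ten days old at 22 °C, which is just when metamorphosis starts. There is no earlier tank to tempt me, so I will take the youngest as intended.

For numbers, larvae injected = positives wanted / (survival × 0.27). If I assume 80% survival, that gives 20 / (0.8 × 0.27), or 93. The incorporation figure rests on limited evidence, so I will inject 115 for a margin.

My routine will be as follows.

1. I will look at the tank daily, and on Thursday pick larvae near 5.2 mm. Early eye migration is fine, but fully settled fish stay behind.
2. I will thaw the fragments, checking that they were frozen in L-15 with 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose. Then I will dissociate them and label the cells with PKH26.
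3. Each larva gets one minute in 75 mg/L MS-222 in seawater, followed by about 13 nL into the peritoneal cavity through a ground needle with a 40–60 µm opening.
4. I will rear replicate batches at about 20 °C, with uninjected siblings alongside to show background deaths and autofluorescence.
5. At three weeks, I will divide the number with labelled cells in the gonadal region by the number examined, and record survival separately.

That will tell me whether the cells have lodged, though not whether they will ever make gametes. I can book the ten-day tank now.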